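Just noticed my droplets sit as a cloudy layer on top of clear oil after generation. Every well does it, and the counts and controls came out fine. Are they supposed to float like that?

Yes, they're supposed to float. The fluorinated oil used in droplet digital PCR is about 1.6 times as dense as water, so the aqueous droplets rise and pack together on top. That layer looks cloudy because thousands of tiny droplets scatter light, and the clear layer underneath is just spare oil. With good counts and controls, there's nothing to change.

If you transfer by hand, the floating does mean that the last liquid you pick up can be rich in droplets, so collect the full recommended volume (about 40 µl on a Bio-Rad QX200). Draw it up slowly over about five seconds and dispense just as gently down the side of the well. Then seal and cycle promptly, without vortexing or spinning, because droplets are most fragile before PCR.

For future runs, the warning signs are a cloudy band that is much thinner than in neighbouring wells, or a clear aqueous layer or visible beads on top, which suggest poor generation or merged droplets. You'd normally see that in the readout too, as accepted counts falling below about 10,000. A quick look across the plate before sealing is enough to catch most of these.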